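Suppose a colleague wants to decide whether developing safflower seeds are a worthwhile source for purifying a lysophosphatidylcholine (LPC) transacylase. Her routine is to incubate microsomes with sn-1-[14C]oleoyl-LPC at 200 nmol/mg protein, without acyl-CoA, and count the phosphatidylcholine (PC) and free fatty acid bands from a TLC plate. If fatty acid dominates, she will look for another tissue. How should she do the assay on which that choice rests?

Her routine could make her discard a good source. In these membranes, a large excess of oleoyl-LPC can give mainly free fatty acid, whereas a dose near the endogenous level gives mainly PC. The evidence for the high-dose effect is thin, and its cause is unknown.

She should measure the LPC in her microsomes and add about that much. A working recipe is 4 nmol per 360 µg of protein in 0.1 M phosphate, pH 7.2, at 30 °C for up to 16 minutes, stopping while substrate remains. Since a whole purification is at stake, she should compare her routine dose with 1 and 10 times the pool at fixed protein, alongside a heated-membrane blank.

Her two bands also miss diacylglycerol (DAG), which can carry about a quarter of the product label. It probably comes from new PC, so she should resolve it and report totals with and without it.

If PC forms well above the blank at the matched dose, and phospholipase A2 shows substantial sn-2 labelling, she should keep safflower as her source.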